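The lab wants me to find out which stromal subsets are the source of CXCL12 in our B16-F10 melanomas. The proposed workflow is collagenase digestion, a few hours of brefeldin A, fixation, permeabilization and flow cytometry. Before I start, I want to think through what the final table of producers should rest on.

Brightness won't be enough, because my antibody will also see protein on the membrane's outer face. In these digests, that accounts for most of the strong CXCL12 staining on CD34-low αSMA-low fibroblasts. An isotype can't expose it.

So I'll make two portions of each sample and use one antibody on both, staining the first cold and intact and the second permeabilized, each against its own background. Any subset stained mainly on the outside goes into my table under "surface-associated CXCL12." I'll consider it a producer only with independent backing, such as ample Cxcl12 transcript.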